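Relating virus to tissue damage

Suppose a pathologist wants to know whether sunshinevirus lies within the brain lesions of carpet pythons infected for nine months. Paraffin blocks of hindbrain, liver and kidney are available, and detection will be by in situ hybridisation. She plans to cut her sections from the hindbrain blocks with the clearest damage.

Her choice is correct. Following the lesions causes trouble when the aim is to grow virus from a python infected for months. The brain then shows the most consistent damage but gives negative routine cultures, and isolates come instead from high-load oral-cloacal swabs and often from liver and kidney.

In situ hybridisation, however, detects viral nucleic acid where it sits in a fixed section. It involves no growth in cells, so a failure of culture cannot affect it. Her question is also about a particular place. An isolate from kidney or a swab would demonstrate infection of the snake without placing any virus in its brain.

The work therefore follows ordinary practice. She should cut adjacent sections, stain one with haematoxylin and eosin to map the damage, and apply the viral probe to the next. Known positive material, uninfected python brain and a negative control probe belong in the same run. She should then score the signal inside and outside the lesions, using the hindbrain blocks as planned.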